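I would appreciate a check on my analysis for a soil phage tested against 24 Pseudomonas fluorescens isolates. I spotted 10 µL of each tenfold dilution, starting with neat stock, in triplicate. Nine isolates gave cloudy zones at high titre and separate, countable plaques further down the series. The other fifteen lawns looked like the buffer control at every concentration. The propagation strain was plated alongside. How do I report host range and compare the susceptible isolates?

The usual approach is to score hosts by plaque formation, which can miss some when concentrated phage leaves a zone but dilution yields no plaques. Such isolates need a test for rising titre in broth. Every one of your cloudy zones resolved into individual plaques, however, so replication is already demonstrated and you can score the plates as usual.

1. For each of the nine isolates, choose a dilution with well-separated plaques.
2. Calculate titre in PFU/mL as plaques / (0.01 mL × dilution), writing the dilution as a fraction of the stock.
3. Divide by the same stock's titre on the propagation strain to obtain efficiency of plating.
4. Give the mean and spread across your replicates, and use these to compare isolates.
5. Record the remaining fifteen as showing no effect in the spot assay.

State that the phage formed plaques on 9 of 24 isolates, giving the medium and incubation temperature. You need no broth follow-up to support that statement.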